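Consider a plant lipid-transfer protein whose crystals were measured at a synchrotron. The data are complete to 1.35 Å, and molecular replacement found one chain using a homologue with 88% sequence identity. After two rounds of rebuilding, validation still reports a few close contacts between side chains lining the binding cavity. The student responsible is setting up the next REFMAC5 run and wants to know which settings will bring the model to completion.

Ordinary restrained refinement, with riding hydrogens, is appropriate here. Hydrogens become a concern in REFMAC5 when the data are worse than 3 Å. There they tend to cost about half a percentage point in R free, so they are omitted, and the model is supported by homologue restraints followed by a separate jelly-body run.

This crystal diffracts to 1.35 Å, far outside that range. Hydrogens make a small but useful contribution to the calculated scattering, and their steric information helps to resolve close contacts. The reflections are also numerous enough to place atoms without guidance from a homologue, whose restraints could obscure real differences in the cavity.

Set MAKE HYDROGEN ALL, leave the X-ray weight automatic, and run about ten cycles with standard geometric restraints. Examine each remaining clash in the difference map, since a wrong rotamer or a missing alternative conformation needs rebuilding. Add ordered waters, and try anisotropic B factors, retaining them if R free clearly falls. Repeat until no interpretable difference density remains, and validate with MolProbity.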